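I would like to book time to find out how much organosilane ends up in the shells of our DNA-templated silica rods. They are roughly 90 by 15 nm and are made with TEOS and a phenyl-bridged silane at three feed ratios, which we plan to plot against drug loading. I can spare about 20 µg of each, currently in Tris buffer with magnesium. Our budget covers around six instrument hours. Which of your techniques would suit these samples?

I would use XPS as the main measurement, with ATR-FTIR to confirm the phenyl groups. Both can work with a few micrograms dried into a small spot, whereas solid-state NMR and conventional TGA need milligrams.

- Allow about four hours for XPS, using roughly 10 µg per sample on gold. It probes the outer 5 to 10 nm, so it should sample most of your shell thickness. Carbon relative to silicon tracks incorporation, with phosphorus and nitrogen helping to correct for DNA.
- Allow one hour for FTIR, using about 5 µg each. Compare the phenylene bands with the main silica band for an independent ranking.
- Keep the last hour for repeats, or for STEM-EELS on one sample if uniformity matters, although beam damage makes that difficult.

Tris adds carbon and nitrogen, so exchange the rods into ultrapure water three or four times, which also removes free silane. Try this on a spare batch first to check recovery. Please bring TEOS-only rods, bare DNA and the final wash as controls, and check by TEM for free silica particles, which would count as shell.

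Expect a useful ranking but only approximate percentages, because stray carbon affects XPS. Bulk gels of known composition would help calibrate both methods. We should measure three spots per sample so you can plot loading against measured composition with error bars. TEOS may outpace a bulkier silane, leaving less phenyl in the shells than the feed suggests. That doesn't hold for every system, so check your highest organosilane feed against the TEOS-only rods first.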